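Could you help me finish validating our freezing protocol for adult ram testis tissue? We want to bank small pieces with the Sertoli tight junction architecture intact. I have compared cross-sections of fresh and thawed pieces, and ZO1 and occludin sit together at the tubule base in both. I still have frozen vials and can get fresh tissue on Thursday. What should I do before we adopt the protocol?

On Thursday, tease tubules from fresh and thawed pieces and stain them whole for ZO1. Your sections cut across the junctional mesh, so freezing could have fragmented it while leaving the basal overlap looking normal. Image the tubules face-on with confocal stacks, and project only the junctional layer nearest the objective. First confirm that fresh tubules show connected cell outlines, because staining conditions developed for mice need checking in rams. Then see whether the thawed outlines are continuous or broken, and base your statement about architecture on those surface views.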